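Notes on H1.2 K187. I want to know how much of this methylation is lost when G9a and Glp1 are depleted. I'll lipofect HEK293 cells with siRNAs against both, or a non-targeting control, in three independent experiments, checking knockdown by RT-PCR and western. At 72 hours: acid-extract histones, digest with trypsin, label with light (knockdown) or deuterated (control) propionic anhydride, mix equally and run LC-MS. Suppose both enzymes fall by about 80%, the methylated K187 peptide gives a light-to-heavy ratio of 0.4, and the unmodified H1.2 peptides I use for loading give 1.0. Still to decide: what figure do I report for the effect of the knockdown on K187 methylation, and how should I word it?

Following H1.2 from the cells, I expect acid extraction to recover it regardless of methylation, and the loading peptides at 1.0 rule out unequal recovery. Trypsin comes next, and methylation hinders cleavage at K187, so the methylated and unmodified forms yield different peptides. That would complicate an occupancy estimate, but I am comparing the same methylated peptide between samples, so digestion and ionisation effects largely cancel. Deuterium can shift retention slightly, which integrating both whole peaks handles.

Could the knockdown lower methylation nonspecifically? The non-targeting control covers transfection stress, and an unrelated effect would have to be large to remove 60% of a mark. Losing two lysine methyltransferases is the likelier cause, and losses at their other sites would not invalidate this measurement. Residual enzyme and older methylated histone readily explain the remaining 40%.

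I would report a 60% reduction: "Combined G9a/Glp1 knockdown (about 80% depletion) reduced H1.2 K187 methylation by approximately 60% at 72 hours relative to non-targeting siRNA (knockdown/control ratio 0.4, normalised to unmodified H1.2 peptides; three independent experiments)." I would name the methyl state measured and present this as a relative change, without claiming absolute occupancy or direct catalysis.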